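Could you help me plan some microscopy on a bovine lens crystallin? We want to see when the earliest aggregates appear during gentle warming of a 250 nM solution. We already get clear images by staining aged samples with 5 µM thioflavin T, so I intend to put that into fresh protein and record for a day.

Your 5 µM recipe was chosen for finished aggregates, but now the dye will accompany their growth and could impede it. Dilute p53 can be inhibited by 10 µM, while 1 µM permits imaging without significant disruption. That guidance rests on one protein, so treat 1 µM as provisional.

Warm crystallin samples with 0, 0.5, 1, 5 and 10 µM dye. Afterwards, raise all to the same concentration so that staining is comparable, and measure particle counts, sizes and brightness. Record with the lowest dose that shows particles live and matches the sample warmed without dye.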